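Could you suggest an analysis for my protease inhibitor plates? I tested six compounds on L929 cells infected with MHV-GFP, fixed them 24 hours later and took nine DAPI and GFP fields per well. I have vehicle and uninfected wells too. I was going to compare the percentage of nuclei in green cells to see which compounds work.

Dying cells rapidly lose GFP, so by 24 hours some attached syncytia are dark, and your score would call their nuclei uninfected. Detect syncytia from DAPI alone by merging closely spaced nuclei and keeping large clusters. Tune the cutoffs to recover hand-marked syncytia while finding almost none in equally dense uninfected wells. Report syncytia alongside GFP area and cell number. For one score, take the fraction of nuclei in either a green region or a syncytium, counting each once. A convincing compound lowers both infection measures while preserving cells.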